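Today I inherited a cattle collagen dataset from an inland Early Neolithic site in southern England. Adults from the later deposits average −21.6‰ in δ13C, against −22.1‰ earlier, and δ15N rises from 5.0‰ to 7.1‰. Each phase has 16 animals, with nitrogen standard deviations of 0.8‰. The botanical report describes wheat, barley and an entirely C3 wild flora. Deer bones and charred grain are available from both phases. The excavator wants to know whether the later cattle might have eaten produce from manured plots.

These numbers come from forage, whose isotope values pass into collagen with a fairly consistent enrichment. Manure can raise plant δ15N, but a switch between naturally different plants can also shift an animal's value.

That matters where herds can move onto wild C4 herbs. In semi-arid northern China these can be about 2.3‰ higher in δ15N than coexisting C3 herbs, roughly 1–5‰ depending on species. There I would subtract the offset times the change in C4 fraction before suggesting manure. I would also check it against local unmanured plants, since support for it is mixed.

Here, though, both the crops and the wild flora are C3. The C4 fraction is zero in both phases, leaving nothing to subtract. A carbon shift of 0.5‰ fits comfortably within ordinary C3 variation from shade or water supply. I can make the usual comparison.

1. I will confirm collagen quality, including atomic C:N ratios of 2.9–3.6, and make sure that each bone represents a separate adult.

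2. I will compare the nitrogen means directly. The difference is 2.1‰, with a standard error of 0.8 × √(2/16), or about 0.28‰. The 95% interval is roughly 1.5–2.7‰, well above zero.

3. I will submit deer from both phases. A matching rise would suggest an environmental change, whereas steady deer values would point towards something particular to the cattle.

4. I will have the grain measured, allowing for charring and remembering that straw generally has lower δ15N than grain. This tests whether the crops could have supplied the enrichment.

5. I will weigh the remaining explanations, especially dung-enriched pasture and physiological stress.

For now, I can tell the excavator that the full 2.1‰ stands as the difference to be explained, and that manured fodder is a reasonable candidate.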